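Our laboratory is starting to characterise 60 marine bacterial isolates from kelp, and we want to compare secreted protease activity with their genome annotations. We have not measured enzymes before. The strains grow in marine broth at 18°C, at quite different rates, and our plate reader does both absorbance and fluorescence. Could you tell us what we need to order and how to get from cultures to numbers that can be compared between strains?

I'd use a fluorescent casein assay on cell-free supernatants. Order a BODIPY FL casein kit such as EnzChek, which needs no precipitation step, plus black 96-well plates, trypsin, Tris, NaCl and calcium chloride. Azocasein is cheaper, but less sensitive and more laborious.

Grow three independent cultures per strain, shaking at 18°C, and follow OD600. Sample each in late exponential and early stationary phase, since a fixed time would confound secretion with growth rate. Spin at 10,000 g for five minutes and keep the supernatants on ice.

Mix 20 µl supernatant with 180 µl substrate (5 µg/ml final) in 50 mM Tris pH 7.8, 400 mM NaCl and 10 mM calcium chloride. Read at about 485/530 nm every two minutes for an hour, at fixed gain and temperature, say 25°C. Include sterile broth blanks and a trypsin dilution series on every plate.

Take the initial linear slope, subtract the blank, convert to trypsin equivalents and divide by culture OD600. Pilot six strains neat and diluted tenfold to find where rate is proportional to sample. For clumping strains, normalise to pellet protein.

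Compare activity with peptidases predicted to be secreted, using MEROPS and SignalP. Before calling a strain negative, spot it on marine agar with 1% skim milk, since some proteases need induction or remain attached to cells.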